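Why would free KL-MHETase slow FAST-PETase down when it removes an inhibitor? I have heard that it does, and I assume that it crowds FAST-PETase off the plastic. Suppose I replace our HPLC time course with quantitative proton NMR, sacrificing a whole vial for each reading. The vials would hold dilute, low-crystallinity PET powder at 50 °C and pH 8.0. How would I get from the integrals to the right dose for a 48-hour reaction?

Expect the slowdown whichever instrument you use. Raising the KL-MHETase dose lowers conversion at 24 hours while raising purity, and an intermediate dose passes FAST-PETase alone only between 36 and 48 hours. Competition for the surface is one possible cause, but partial covering of FAST-PETase's substrate cleft is another. The later gain may reflect relief of inhibition or a longer-lived FAST-PETase. The dosing rule follows from a mass balance, whichever is true.

1. Each PET repeat unit weighs 192.2 g/mol and carries one aromatic ring. So does each molecule of terephthalic acid (TPA), its monoester MHET and its diester BHET. Counting these products therefore counts repeat units released.

2. Each ring has four protons. In a fully relaxed spectrum, a product's amount is n = (its total aromatic integral ÷ 4) × (moles of internal standard) ÷ (the standard's integral per proton). Scale this from the NMR aliquot to the whole vial.

3. Let S = n(TPA) + n(MHET) + n(BHET). Conversion is then 192.2 × S ÷ initial grams of PET, and purity is n(TPA) ÷ S.

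4. Hydrolyzing MHET moves a ring from one term of S to another without changing S. Purity can thus approach 100% in a vial that has digested less plastic, so it cannot select the dose.

5. The benefit of a dose is its conversion minus that of an equally old vial without KL-MHETase. Since that difference can change sign over time, it must be evaluated at harvest.

6. Laboratories do not all see the same pattern, so measure the difference yourself. Fix FAST-PETase and add KL-MHETase at 0, 1/3 and 1 mole per mole, with three vials per dose at each of 24 and 48 hours.

Take the dose with the largest positive difference at 48 hours, which you should expect to be about 1/3. If both differences are still negative, start by trying less KL-MHETase.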